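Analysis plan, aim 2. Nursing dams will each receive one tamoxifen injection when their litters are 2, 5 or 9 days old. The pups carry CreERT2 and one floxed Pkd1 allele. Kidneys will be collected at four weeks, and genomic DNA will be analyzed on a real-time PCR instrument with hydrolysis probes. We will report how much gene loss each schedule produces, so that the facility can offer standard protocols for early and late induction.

Pkd1 deletion will be measured separately for each injection day. We will not extrapolate by body weight, because measured deletion can fall from roughly a quarter of alleles on day 2 to around 1% after the first week. Evidence for those levels is limited, so a pilot will check them. Comparing copies inside and outside the floxed segment cannot resolve 1% by qPCR, and may count excised DNA circles as intact alleles. Every group will therefore also receive a recombined-junction assay, calibrated with known DNA mixtures extending below 1% and checked against uninduced kidneys.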